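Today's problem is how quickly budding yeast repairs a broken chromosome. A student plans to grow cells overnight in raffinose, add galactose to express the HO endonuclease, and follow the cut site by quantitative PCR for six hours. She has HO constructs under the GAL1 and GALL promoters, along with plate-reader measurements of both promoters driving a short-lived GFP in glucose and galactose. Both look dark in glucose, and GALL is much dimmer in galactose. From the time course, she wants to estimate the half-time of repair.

Most people would reach for GALL, reasoning that a gentler promoter will make less nuclease overnight. But a repair half-time only means something if the breaks begin when you add galactose. Cells cut earlier may already be arrested, or may have repaired the site into a form that cannot be cut again. And in raffinose, GALL leaks more than full-length GAL1, although it is about fifty times weaker when induced.

Why didn't her readings warn her? Glucose adds repression through Mig1, which covers up the difference. In raffinose, silence depends on Gal80 inhibiting Gal4, and complete inhibition needs two adjacent Gal4 sites. GALL has lost one of that pair, which is the probable cause. Her short-lived GFP also disappears too quickly to reveal a trickle of expression.

So she should start with single-copy GAL1 and check it in four steps. First, integrate each promoter driving a fluorescent protein with no degron, and verify that there is one copy. Second, measure steady-state fluorescence in raffinose and every other medium used before induction, subtracting the signal of reporter-free cells in the same medium. Third, divide each corrected uninduced value by the corrected value for fully induced GAL1 with the same reporter. That ratio is the leak. Fourth, bring back the short-lived GFP to watch induction and shutoff in single cells, and take the tightest promoter that is fast, strong and uniform enough. GALL's fluctuating output would blur her starting time here too. If GAL1 makes too much HO, she can try a shorter pulse.

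Finally, fluorescence cannot tell her a cutting rate. She should maintain the HO strain on glucose, then measure the fraction of sites already cut or altered after raffinose growth, and again in an uninduced culture at six hours. If that is too high, she should shorten the raffinose step or add a second control over HO activity before fitting any half-time.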